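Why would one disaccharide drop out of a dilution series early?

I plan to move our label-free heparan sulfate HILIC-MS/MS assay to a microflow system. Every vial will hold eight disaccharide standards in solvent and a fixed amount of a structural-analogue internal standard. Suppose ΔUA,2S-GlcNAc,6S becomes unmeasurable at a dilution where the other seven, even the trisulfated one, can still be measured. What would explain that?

Best answer: That can happen in this kind of assay. Evidence is limited, but the likely cause is background from the internal standard, which would stay constant while the analyte is diluted. Carry-over or contamination could also do it.

Before any concentrated standard, inject plain solvent, then the internal standard alone at its working level, and inspect every analyte channel. If both show signal, look for carry-over or contamination. If only the spiked blank does, first try less spike, another lot or different transitions. Make this comparison before blaming fragility or poor ionisation.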